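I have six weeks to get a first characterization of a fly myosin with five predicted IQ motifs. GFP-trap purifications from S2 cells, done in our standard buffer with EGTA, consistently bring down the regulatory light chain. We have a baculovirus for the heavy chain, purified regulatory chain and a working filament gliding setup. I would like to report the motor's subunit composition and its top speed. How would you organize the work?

Spend the first weeks finding out whether the motor also needs calmodulin. Your purification identifies the chain that best survives washing, which may occupy just one of five sites. Calcium-free calmodulin can wash off completely even where it is the motor's main partner in EGTA.

Start by splitting a lysate between 1 mM calcium and 1 mM EGTA, and treat an IQ-deleted control identically. A chain enriched in either condition is a candidate. Calmodulin stays on the list whatever you see.

Next, make the motor with both regulatory chain and calmodulin coexpressed, and put free calmodulin in the purification buffers.

Then do the decisive experiment. In EGTA, record speed and the fraction of moving filaments while titrating calmodulin from 0 to roughly 10 µM, regulatory chain alone, and both together. Fit any rescue with v = v0 + (vmax − v0)C/(EC50 + C). Here v0 is speed without additions, C is the added concentration, vmax is the limiting speed and EC50 is the half-effective concentration. A rise points to unfilled sites. Extra regulatory chain may lower the plateau, probably by displacing calmodulin. In that case, rely on coexpression for it and add only saturating calmodulin. Evidence for this pattern is narrow, so let your curves decide. A fully occupied, unresponsive motor needs no supplement. Better bead recovery in calcium is no reason to assay in calcium, which can impair movement.

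For composition, remove free chains by actin cosedimentation and quantify their ratio using standards of each purified chain. Avoid counting from albumin-calibrated heavy chain. Instead, crosslink gently in a glycerol gradient and obtain the total mass by size exclusion with multiangle light scattering.

Finally, coexpress carrier-fused single motifs with each candidate, trusting only stoichiometric positives, and check that deleting the motifs abolishes recruitment in cells. Top speed alone cannot prove native composition.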